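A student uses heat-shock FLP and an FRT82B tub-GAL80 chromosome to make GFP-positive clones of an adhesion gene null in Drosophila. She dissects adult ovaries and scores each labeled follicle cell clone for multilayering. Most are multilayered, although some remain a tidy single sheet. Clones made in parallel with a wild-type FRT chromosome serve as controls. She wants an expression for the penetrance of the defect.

Begin with how a cell becomes green. Recombination followed by division can give a daughter two mutant alleles and no GAL80. A second route exists in larval central brain neuroblasts, where intact tub-GAL80 can fall heritably silent and label a heterozygous lineage.

Let f be the share of labeled clones arising by that second route, p the defect frequency in true mutants, and c the frequency in controls. If heterozygotes are normal, the observed frequency is the mixture

q = (1 − f)p + fc,

which rearranges to p = (q − fc)/(1 − f).

These clones, however, are in the ovary, and this background has not been detected in gonads. Taking f as effectively zero gives p = q. The usual calculation is therefore the right one: with k multilayered clones among n labeled clones, penetrance is k/n.

She should report that proportion beside the control value, bootstrapping over females because clones from one animal are not independent. The tidy clones stay in the denominator as mutants without the defect, and no correction is needed.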